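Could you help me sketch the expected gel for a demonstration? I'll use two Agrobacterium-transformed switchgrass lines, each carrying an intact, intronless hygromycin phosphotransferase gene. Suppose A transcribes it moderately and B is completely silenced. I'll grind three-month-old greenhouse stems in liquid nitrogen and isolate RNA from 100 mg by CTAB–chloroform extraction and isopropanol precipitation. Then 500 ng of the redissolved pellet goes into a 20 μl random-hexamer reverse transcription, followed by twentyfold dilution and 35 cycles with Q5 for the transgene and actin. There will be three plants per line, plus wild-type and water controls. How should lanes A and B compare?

My first instinct is to draw a band in A and nothing in B, but I should check what that assumes. RT-PCR discriminates most easily with spliced genes, where primers can distinguish cDNA from genomic DNA, or with RNA that has been cleared of DNA. Here I have neither. CTAB–chloroform extraction is also a standard way to isolate plant DNA, and isopropanol precipitates both nucleic acids. There is no DNase or selective lithium chloride step, and the intronless transgene gives the same product from either template.

Would enough DNA survive the dilution? Mature stems are fairly poor in RNA, so DNA could be a substantial share of the pellet. The dilution leaves 1.25 ng of input per microlitre. If even a tenth is DNA, at roughly 3 pg per nucleus, I get about forty nuclear equivalents per microlitre. Thirty-five cycles can readily make that visible. Residual Agrobacterium might contribute, but B's own integrated gene is sufficient.

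Wild-type and water controls won't expose this, since neither contains the transgene, and actin won't establish that its band came from RNA.

So I would sketch a same-sized transgene band in both A and B, with B possibly fainter, though endpoint saturation may make them similar. Actin should appear in all plant samples, with no transgene band in wild type and nothing in water. To get the intended A-positive, B-blank demonstration, I would DNase-treat the RNA and confirm that each sample's no-reverse-transcriptase control is blank.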